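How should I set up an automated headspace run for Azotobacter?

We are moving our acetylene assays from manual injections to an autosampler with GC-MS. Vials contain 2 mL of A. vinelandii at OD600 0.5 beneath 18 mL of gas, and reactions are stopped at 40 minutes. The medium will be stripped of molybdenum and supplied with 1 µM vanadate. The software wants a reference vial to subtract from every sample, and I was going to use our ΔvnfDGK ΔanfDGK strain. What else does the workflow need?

Make the reference a cell-free vial containing medium and acetylene, and enter the mutant as a sample likely to match the parent. Subtracting it could erase your entire signal. Under these conditions it builds up NifDK, plausibly carrying the vanadium cofactor that it can still make. Changing detectors does not alter that.

1. Prepare the medium by incubating Mo-starved cells in it for an hour, then centrifuge, filter and store it in polypropylene. Clean reagents alone leave a few nanomolar Mo.
2. Take each strain through at least three passages with ammonium and no added Mo. Wash, then derepress at OD600 0.3 for about eight hours with vanadate.
3. Set the range using ppm ≈ 25 × rate × OD600 × liquid mL × minutes / gas mL. At 1.8 nmol/min/mL per OD unit, your mutant would give 100 ppm ethylene. Both it and the parent should give about 0.6% as much ethane.
4. Verify with a mixed standard that you can resolve 0.3 ppm ethane beside 100 ppm ethylene. If you cannot, use a flame ionization instrument, injecting 50 µL for ethylene and 500 µL for ethane on Porapak N at 60°C. Do not set a 2–3% ethane threshold for Mo-independent activity.
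5. Queue a Mo-depleted ΔnifDK culture, expecting about 1.2% ethane, and Mo-replete cultures, expecting around 800 ppm ethylene with no detectable ethane.
6. Verify the deletions by PCR and blot for NifDK, VnfK and VnfG, since ethane cannot identify the protein.
7. Check by ICP-MS that cellular Mo is below 0.7 pmol/mL at OD600 1. Multiply your value by 0.2 nmol/min per pmol to estimate the activity it could support.

These planning figures have little replication, so run a few vials before filling the tray. Establishing the cofactor's identity would take a vanadium-free control and analysis of purified NifDK.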